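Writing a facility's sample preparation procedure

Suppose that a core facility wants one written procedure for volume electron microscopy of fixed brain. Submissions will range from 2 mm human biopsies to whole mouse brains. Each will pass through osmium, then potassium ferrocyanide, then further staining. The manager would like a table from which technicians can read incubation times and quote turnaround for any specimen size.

Build the table from complete validated protocols. A single size multiplier is unreliable: time proportional to depth squared is a good guide for the first osmium bath, but does not automatically carry over to ferrocyanide. That bath draws osmium out from the surface inward, and very prolonged exposure can break tissue apart. A blanket short time also fails, as 90 minutes can leave 2 mm blocks uneven.

| Specimen | Procedure |
|---|---|
| Human brain, 2 mm | Give 22 hours of 2% OsO4, four 30-minute rinses, 22 hours of 2.5% ferrocyanide and 6 hours of 2% OsO4, in 0.15 M cacodylate at room temperature. Complete the remaining protocol. |
| Mouse hemisphere or whole brain | Adopt an entire protocol validated at that size. One uses long rinses and 48–72 hours of ferrocyanide at 4 °C. |
| No matching protocol | Fully process same-sized spares, varying only ferrocyanide time (1.5, 6, 12, 18 and 24 hours). Accept a time giving good edges and cores by electron microscopy, or change protocols. |

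Quote turnaround from the matching row, and require users without spares to trim to a validated size.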